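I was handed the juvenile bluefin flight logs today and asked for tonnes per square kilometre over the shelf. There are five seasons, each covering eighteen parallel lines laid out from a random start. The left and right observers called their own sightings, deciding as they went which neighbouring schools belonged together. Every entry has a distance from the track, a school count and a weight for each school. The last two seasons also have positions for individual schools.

These entries come from quick judgements at a window. When we overfly a loose cluster, each observer may claim a piece. Miles away, the same cluster gets one call. That alone would make sightings scarcer and larger with distance, so a detection curve could fit beautifully while compensating for tuna nobody missed. A size covariate wouldn't rescue it.

What survives regrouping? The schools and their weight do. So my first job is to sum both in 2 km bands, for each season and overall, using school positions where I have them.

If those sums stay flat while sightings drop, I'll treat the flat range as a strip and divide the tonnes inside by 2 × half-width × kilometres searched. If they sag, I'll pull the boundary in or model detection of single schools, with school weight as a covariate. A few enormous clusters could prop up an outer band, so I'll bootstrap whole lines and try narrower widths.

For the early seasons, keeping whole clusters that cross the boundary would inflate absolute density, though it suits an index if I do it throughout. Without surface availability and sighting probability, an index is all I can claim anyway.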